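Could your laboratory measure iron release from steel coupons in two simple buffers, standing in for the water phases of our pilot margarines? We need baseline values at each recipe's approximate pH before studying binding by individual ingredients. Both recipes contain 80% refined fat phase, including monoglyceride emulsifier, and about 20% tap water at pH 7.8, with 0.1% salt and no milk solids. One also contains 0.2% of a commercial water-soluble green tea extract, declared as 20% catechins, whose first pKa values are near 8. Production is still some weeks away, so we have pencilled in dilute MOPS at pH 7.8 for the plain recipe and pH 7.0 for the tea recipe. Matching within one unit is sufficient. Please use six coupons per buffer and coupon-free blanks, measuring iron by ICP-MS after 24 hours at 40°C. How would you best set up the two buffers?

Iron release from steel depends strongly on pH, so the baselines are useful only if the pencilled values fall within the stated tolerance. For the plain recipe, that is likely. Refined fat, monoglyceride and a little salt contribute little acid, leaving the tap water's bicarbonate in control. MOPS suits that pH and binds iron weakly, while the blanks will reveal iron brought in by the reagents.

The tea recipe needs some arithmetic. A water-soluble extract at 0.2% of the margarine reaches about 1% in the water phase, or 10 grams per litre. Catechins supply 2 grams of that, roughly 5 mM. With pKa values near 8, they would lower the pH of ordinary tap water only modestly, so 7.0 is a reasonable estimate for catechins alone.

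What is in the other 8 grams? Commercial soluble extracts can contain neutral carriers such as maltodextrin, but also native organic acids and added citric or ascorbic acid, since catechins keep better in acid. If just 5% of this powder were citric acid, it would supply nearly 8 milliequivalents per litre, exceeding the alkalinity of most tap water. The water phase could then lie near pH 5 or below. The declaration neither establishes nor excludes this.

An error of two units would change the chemistry being measured. Near neutrality, released iron oxidizes and precipitates readily, whereas acid attacks the surface oxide and keeps iron dissolved. A baseline at 7.0 could therefore greatly understate release, and the later ingredient studies might credit catechin binding with an effect of acidity. Six coupons would only make the wrong baseline more precise.

The actual pH is uncertain, but finding it does not require production. The laboratory should first mix both water phases from the actual tap water, salt and extract at their aqueous concentrations, and measure the settled pH at 40°C. Each buffer should then be set to its measured value at that temperature, using MOPS if it lies between about 6.5 and 7.9, and otherwise a weakly binding buffer of suitable range.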